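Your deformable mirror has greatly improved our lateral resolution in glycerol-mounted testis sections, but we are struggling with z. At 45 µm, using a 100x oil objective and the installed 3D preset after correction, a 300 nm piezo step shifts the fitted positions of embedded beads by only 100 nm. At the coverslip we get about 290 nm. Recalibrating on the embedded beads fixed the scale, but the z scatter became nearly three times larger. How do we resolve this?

You most likely need more astigmatism at 45 µm than the installed preset supplies. Even in glycerol, spherical aberration grows with depth, and the higher orders left after correction suppress ellipticity while the focused spot still looks sharp. Your numbers suggest that the PSF shape changes about a third as fast with focus, and recalibration stretched the noise by the same factor as the signal. Focal shift in glycerol is far too small to explain this.

I would make two quick checks, then raise the amplitude:

1. Check that the preset adds to the depth correction. If it loads an absolute mirror shape, spherical aberration returns when you enter 3D mode. Compare actuator commands before and after, and apply the sum if necessary. Look for saturated actuators at the same time.
2. Remove what residual spherical aberration you can. With the preset off, take a bead stack over ±1 µm in 50 nm steps. If rings are stronger on one side of focus, adjust primary and then secondary spherical aberration until the sides match as closely as possible.
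3. Increase the astigmatism until the curve of x width minus y width against z matches the coverslip one. Try 1.5, 2 and 2.5 times the preset amplitude. You want clearly separated width minima, roughly 400 to 600 nm apart, with a steep crossing. Go no higher than needed, because more costs lateral precision. To cover other depths, simulate the PSF for your optics and mountant, subtract only the modes the mirror corrects, and tabulate the amplitude that keeps the curve constant.
4. If the curves still differ, recalibrate at depth with that exact setting, preferably using a spline PSF model. Either way, verify the 300 nm step on different beads, and measure scatter over about 100 frames at your molecules' photon count and background.

If the mirror runs out of stroke, reduce its load by raising the mountant index, provided your dye tolerates it, or by using a glycerol objective. Otherwise, let a cylindrical lens supply the astigmatism or switch to biplane detection. Until z is recovered, the corrected 2D data remain usable.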